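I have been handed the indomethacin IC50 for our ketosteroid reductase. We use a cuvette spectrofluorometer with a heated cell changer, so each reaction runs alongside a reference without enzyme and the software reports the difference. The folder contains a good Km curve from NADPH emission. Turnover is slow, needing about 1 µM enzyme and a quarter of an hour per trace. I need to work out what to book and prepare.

My main concern is how little slope will remain below Km once the drug is present. Indomethacin also dims NADPH emission, in a cuvette just as in a plate. The reference could fall faster than the sample, and the software would report negative activity. The Km curve never tested that situation.

I could calibrate NADPH at every dose, but rescaling a negative difference leaves it negative. More enzyme is unattractive because 1 µM may already approach the IC50. I will book the GC-MS and measure product, which has essentially no background.

1. I will confirm that there is a single product and find its linear formation period.
2. I will prepare triplicates at pH 7.4 with 1 µM enzyme, 12 µM NADPH and 0.1–100 µM drug, plus solvent controls and drug-containing blanks.
3. After three minutes at 37 °C, I will add substrate just below Km. Each reaction will run for the same interval before I stop a small aliquot with 200 µL cold acetonitrile.
4. I will add methyltestosterone as internal standard, pellet the protein, mix the supernatant with 1 mL buffer and extract with 5 mL tert-butyl methyl ether.
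5. I will heat the dried extract for 30 minutes at 75 °C in 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w).
6. On a nonpolar column, I will verify that substrate and product separate. I will calibrate area ratios against authentic product with 1/x weighting and require a signal-to-noise ratio of at least 10.
7. Once blanks prove free of product, I will calculate v = [product]/time and fit percent of control = 100/[1 + ([I]/IC50)^h], letting the slope factor h vary.

These amounts come from AKR1C3 with etiocholanolone and may need adjusting. I will record emission before sampling each cuvette to see whether the two readouts agree for our enzyme.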